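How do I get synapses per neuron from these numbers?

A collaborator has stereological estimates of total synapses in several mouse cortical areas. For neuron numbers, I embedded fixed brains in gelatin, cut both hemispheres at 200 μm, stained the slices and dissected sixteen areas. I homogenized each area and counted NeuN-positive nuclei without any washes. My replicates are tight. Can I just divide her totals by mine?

Best answer: Correct your denominator first. Slicing and microdissection can leave counts roughly 25-30% low despite tight replicates and no washes, inflating synapses per neuron by around 40%. With no intact side available, multiply your neuron counts by about 1.4 before dividing, and label the results as estimates using a borrowed factor. That factor has limited support, so carry through at least 1.25-1.6. It also assumes equal proportional loss across areas and cell types. In your next mice, leave one hemisphere unsectioned and measure the factor yourself: intact cortical count divided by summed regional counts.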